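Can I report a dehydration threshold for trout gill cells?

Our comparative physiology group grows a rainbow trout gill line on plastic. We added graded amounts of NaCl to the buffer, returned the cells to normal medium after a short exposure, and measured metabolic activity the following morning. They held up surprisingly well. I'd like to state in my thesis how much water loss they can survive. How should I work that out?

Accepted answer: So far you have measured tolerance of salt solutions, which could overstate what is safe in sugar. Salt sounds like the harsher challenge, yet adherent endothelial cells can fare worse in sucrose of equal nominal osmolality. Findings vary among laboratories, so see for yourself whether gill cells do too. Run parallel sucrose and NaCl gradients with matched, measured osmolalities and identical exposures and washes. Agreement supports blaming water loss, while a gap suggests something else contributes. Report both curves, and base your threshold on the range where neither has dropped appreciably.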